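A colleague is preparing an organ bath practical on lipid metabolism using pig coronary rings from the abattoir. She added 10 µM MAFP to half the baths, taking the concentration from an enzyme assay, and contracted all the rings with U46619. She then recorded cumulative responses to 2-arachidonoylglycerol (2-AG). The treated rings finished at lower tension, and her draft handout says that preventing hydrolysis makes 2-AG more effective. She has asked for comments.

The conclusion is premature, because MAFP itself may have lowered the tension. In rat mesenteric arteries it can do so above about 30 nM, some 300 times below her dose. That boundary is loosely established, and pig coronaries may tolerate more.

She should compare MAFP alone against vehicle in U46619-contracted rings over the entire recording period, starting at 30 nM and decreasing it if the drug weakens tone. She can then repeat the 2-AG curves after a 40-minute pretreatment at the tolerated concentration. Because MAFP binds covalently, longer exposure is the first remedy if enhancement disappears.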